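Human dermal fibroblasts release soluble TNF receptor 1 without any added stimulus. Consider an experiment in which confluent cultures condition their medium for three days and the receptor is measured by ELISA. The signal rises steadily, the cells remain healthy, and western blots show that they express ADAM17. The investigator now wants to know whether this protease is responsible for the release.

Most people would first add BB-94 or GM6001. However, even high doses replaced daily can leave multi-day, ADAM17-dependent shedding largely intact, so a negative result excludes nothing. How widely this happens is unknown.

Let stable knockdown decide. Compare two independent lentiviral ADAM17 shRNAs with a non-targeting control, verify depletion before and after collection, and measure soluble receptor per cell. Overexpress TIMP-1, TIMP-2 and TIMP-3 separately, checking for apoptosis. Inhibition by TIMP-3 alone supports ADAM17. Retain ADAM17 if both shRNAs reduce release, and reject it only if strong depletion leaves release convincingly unchanged.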